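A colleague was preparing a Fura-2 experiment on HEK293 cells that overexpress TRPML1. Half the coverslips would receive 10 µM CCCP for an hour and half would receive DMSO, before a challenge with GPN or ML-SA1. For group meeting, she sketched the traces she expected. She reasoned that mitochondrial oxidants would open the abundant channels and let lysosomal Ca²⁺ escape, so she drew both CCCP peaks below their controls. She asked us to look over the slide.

Keep the lower GPN trace, but redraw the ML-SA1 peak above its control. GPN roughly reports how much Ca²⁺ remains, whereas the agonist peak reflects how fast release outruns clearance. Oxidants keep TRPML1 easier to open, which can outweigh partial drainage. Overexpression does not automatically make store content limiting. To test this, use a subsaturating agonist dose and separate coverslips in Ca²⁺-free solution, then divide each baseline-subtracted CCCP peak by its DMSO counterpart. GPN below one with ML-SA1 above one suggests a tonically active channel. Nearly empty stores could erase the increase.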